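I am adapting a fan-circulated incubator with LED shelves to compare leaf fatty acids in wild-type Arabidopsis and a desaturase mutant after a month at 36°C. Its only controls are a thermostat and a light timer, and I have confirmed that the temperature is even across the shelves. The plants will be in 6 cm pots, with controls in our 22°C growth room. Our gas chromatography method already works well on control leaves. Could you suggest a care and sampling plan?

Most people would stand the pots in water and count on transpiration to cool the leaves. Over weeks above about 32°C, that is likely to give stalled or dead plants, apparently because the roots cannot keep pace with evaporation. You need at least 80% relative humidity, which allows vegetative growth even at 36°C. An incubator that simply heats room air will fall far short.

1. Fix the air before sowing. Run the incubator hot, with the fan and lights on and a logger at rosette level. Add vented covers, or a humidifier if the unit tolerates one, until readings stay at or above 80%. Recheck the temperature under any covers, since they can trap heat.
2. Try some wild-type pots first. No published humidity series supports the exact threshold, so treat it as a starting minimum.
3. Raise the experimental seedlings for seven days at 17°C. Continuous light of 120–150 µmol m⁻² s⁻¹ is suitable.
4. Transfer them and maintain the humidity for the entire month, including weekends.
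5. Give the controls a similar vapor pressure deficit. In kPa, this is 0.6108 × exp[17.27T/(T + 237.3)] × (1 − RH/100), with T in °C and RH in percent. Both 36°C at 80% and 22°C at 55% give about 1.2 kPa.
6. Count leaves weekly. Should either line stop growing, test it at two humidities at 36°C before attributing the failure to its genes.
7. Collect expanded rosette leaves 25–30 days after transfer, since samples from the first few days miss much of the acclimation.
8. Run the fatty acid methyl esters and compute the double bond index, Σ(mol% × number of double bonds)/100. Hot-grown wild type should come out around 1.5, with very little 16:3.

Keep seed stocks in the growth room, as plants at 36°C will be sterile, and include the measured humidity in your methods.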